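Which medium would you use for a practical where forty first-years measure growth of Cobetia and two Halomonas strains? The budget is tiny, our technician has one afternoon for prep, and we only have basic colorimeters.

I'd use salty LB: 10 g tryptone, 5 g yeast extract and 5 g magnesium sulphate heptahydrate per litre, at about pH 7.3. Add 30 g/L NaCl for Cobetia and 80 g/L for Halomonas, which often needs more NaCl in LB than in marine media. It's cheap, takes one autoclave run and stays clear, whereas Marine Broth's precipitate interferes with readings. One litre per strain covers twenty pairs with three 30 mL cultures each, plus blanks and starters.

Try all three strains beforehand. If a Halomonas grows slowly, try 20 g/L NaCl, as some prefer less. If any strain still struggles, replace the salts with aquarium sea salt at 35 g/L, autoclaved separately from the nutrients.

Grow them shaking at 30 °C and read every 20 minutes with the filter nearest 600 nm, blanking on the matching sterile medium. Inoculate from actively growing starters to an absorbance of about 0.1, so students don't spend the session watching lag phase.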